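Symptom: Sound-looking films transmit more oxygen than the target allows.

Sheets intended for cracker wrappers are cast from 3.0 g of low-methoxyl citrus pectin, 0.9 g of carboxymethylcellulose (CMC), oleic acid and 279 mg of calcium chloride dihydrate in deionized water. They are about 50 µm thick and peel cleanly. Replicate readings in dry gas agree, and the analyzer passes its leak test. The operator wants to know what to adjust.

Likely cause: Calcium chloride drives the mixture down to about pH 3.5, which is also pectin's pKa. Only half the carboxyl groups then carry the charge needed to bind calcium. Adding more chloride leaves that problem in place and can crack the sheet. A weakly basic calcium salt raises ionization to about 90% or above, which probably explains its better barrier.

Remedy:

1. Keep the present 1.9 mmol of calcium, but supply it as 354 mg of anhydrous calcium propionate, which also discourages mold. If that is unavailable, use 334 mg of calcium acetate monohydrate.
2. Dissolve the pectin in 50 mL of water at 80 °C and add your usual oleic acid.
3. Dissolve the CMC separately in 25 mL at 70 °C. Combine the solutions at 75 °C.
4. Dissolve the salt in another 25 mL and feed it in slowly with vigorous stirring. Continue stirring for 30 minutes at 75 °C.
5. Cool to room temperature and measure the pH. It should be about 4.4–5.0. A value near 3.5 means much of the pectin is still protonated.
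6. Allow for a liquid up to twice as viscous as before. If it pours badly, spread it with a blade gap of about 1.2 mm.
7. Dry for 18 hours at 40 °C.
8. Make the original recipe alongside, and measure several films of each at the humidity the wrappers will meet. Compare permeance × thickness so that a thicker sheet is not mistaken for a better formulation.

Limits: Results elsewhere are mixed, so let the last step decide. Expect similar strength and less than a sixfold oxygen improvement from the salt alone. Glycerol or moist contents weaken the barrier and may alter the gain, and mixtures already buffered near pH 5 stand to benefit less. Do not count on better carbon dioxide resistance or useful protection against water vapor.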